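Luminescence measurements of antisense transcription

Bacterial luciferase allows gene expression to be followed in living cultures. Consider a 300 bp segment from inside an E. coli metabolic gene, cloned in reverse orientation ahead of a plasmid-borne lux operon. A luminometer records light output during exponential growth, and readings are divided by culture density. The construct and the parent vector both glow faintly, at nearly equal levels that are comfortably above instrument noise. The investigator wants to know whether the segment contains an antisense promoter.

The parent vector's glow is the telling detail. It shows that the reporter is expressed without any insert, at a level as large as the signal under investigation. Cloning can change this expression by interrupting read-through, removing an accidental junction promoter, or altering RNA stability or translation. Light lost in these ways can offset light gained from a real promoter. Equal readings therefore leave the question open, regardless of their precision.

The proper reference is the segment itself with its promoters inactivated.

1. Identify possible −10 elements on both strands, preferably using start sites from primer extension or sequencing.
2. Disable each with a single substitution. For sigma-70, use adenine to thymine at −11 or thymine to adenine at −7. Other sigma factors need different changes. Retain the length, cloning junctions and regulator sites. A −10 region shared by divergent promoters may lose both activities at once.
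3. Where several promoters point toward lux, prepare individual mutants and one lacking them all. Use the last as the reference, because removing one promoter can increase a neighbor's output.
4. Measure the original construct, mutants and parent vector in the same run, host and medium.
5. Subtract the complete mutant's mean normalized luminescence from the original's. For independent cultures, add the squared standard errors and take the square root to obtain the error of this difference.

Reproducible dimming after mutation indicates activity, even if the original is no brighter than the vector. Seek confirmation from an in vitro transcript of the predicted length that vanishes with the mutation, remembering that very weak promoters may yield little RNA. If there is no dimming, report no detectable activity from the tested elements under these conditions, since the true promoter may have been overlooked.

Evidence on the size and direction of background shifts is limited. Determine them for each segment by comparing its complete mutant with the vector.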